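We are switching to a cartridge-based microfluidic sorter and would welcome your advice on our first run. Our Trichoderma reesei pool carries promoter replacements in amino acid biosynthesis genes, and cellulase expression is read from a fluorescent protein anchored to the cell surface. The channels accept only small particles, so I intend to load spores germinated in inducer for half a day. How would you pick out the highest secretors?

I would load protoplasts from older cultures. On any instrument, metabolic improvements can stay hidden in germlings, probably because demand is still low. Induce pregrown pool and parent on 2% cellulose for about 72 hours, then digest at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in buffered 1 M sorbitol. Enough fluorescence survives digestion. Filter, maintain osmotic support in the cartridge, and collect cells outshining the parent, taking triple the number you need. The timing is provisional, so harvest later if the populations coincide, and verify secretion in flasks.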